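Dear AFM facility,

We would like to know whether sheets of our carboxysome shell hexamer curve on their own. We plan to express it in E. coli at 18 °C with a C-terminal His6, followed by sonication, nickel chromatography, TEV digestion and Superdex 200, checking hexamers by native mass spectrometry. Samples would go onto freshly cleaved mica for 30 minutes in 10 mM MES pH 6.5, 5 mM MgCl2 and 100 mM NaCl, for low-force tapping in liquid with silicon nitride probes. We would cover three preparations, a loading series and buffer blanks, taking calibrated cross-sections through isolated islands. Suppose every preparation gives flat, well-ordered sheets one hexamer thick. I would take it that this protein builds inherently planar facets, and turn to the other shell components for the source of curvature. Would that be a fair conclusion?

Thank you for the detailed plan. The interpretation turns on how the energy needed to flatten a curved sheet compares with its attraction to mica. A hexamer is about 7 nm across and covers roughly 40 square nanometers. On a shell of radius 50 nm, neighbors would tilt by only about eight degrees. Assuming a rough bending stiffness of 10 to 100 times the thermal energy, kT, flattening would cost about 0.3 to 3 kT per hexamer. Adsorption through several charged contacts, helped by magnesium, could readily supply several kT or more.

A sheet that prefers to curve could therefore lie flat on your substrate. Moreover, you are loading purified hexamers, which may assemble directly on the mica during those 30 minutes and inherit its flatness. Any curved assemblies formed in solution might attach poorly or open out on contact. Flat, ordered monolayers are thus a likely result whether or not the protein has a preferred curvature.

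The loading series and isolated islands address crowding, but every island still experiences the same adhesion per hexamer. Calibrated cross-sections would establish thickness accurately without revealing the shape the sheet would adopt when free.

Other concerns carry less weight. A terminal tag could alter contacts, but TEV digestion removes most of the extra sequence, and native mass spectrometry should confirm both cleavage and oligomeric state. Tip pressure could compress a sheet, but gentle tapping in liquid limits that, and reducing the force further would not undo flattening by the substrate.

I am fairly confident that your proposed conclusion risks crediting the protein with a shape imposed by mica. I would keep the AFM for lattice order and thickness, and make one addition: assemble the cleaved protein in solution in the same buffer, at a concentration sufficient to form sheets, and examine it by cryo-electron tomography away from the support and ice surfaces. Extended flat sheets there would justify turning to the other components, whereas tubes or curls would indicate intrinsic curvature.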